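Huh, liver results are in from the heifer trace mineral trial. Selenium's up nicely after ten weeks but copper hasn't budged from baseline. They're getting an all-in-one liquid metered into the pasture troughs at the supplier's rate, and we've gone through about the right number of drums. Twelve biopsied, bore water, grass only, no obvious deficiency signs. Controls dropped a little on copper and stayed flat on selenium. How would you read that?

I'd read that as the heifers drinking the product but getting only enough usable copper to hold steady. The selenium rise and drum count support delivery, though neither proves the copper arrived. Since controls fell, there may be a small benefit, so compare individual changes between groups.

Check the baseline too. If liver copper was comfortably adequate, above roughly 100 mg/kg dry matter, holding steady is a fine result. If it was low, I'd consider these in order:

- Copper may be dropping out in the bore water. Alkaline or sulphide-bearing water can precipitate it while selenium stays dissolved, and galvanised troughs or fittings can also strip it out. The fix is a formulation shown to stay soluble in your water, or another route.
- Absorption may be poor. Sulphur and molybdenum tie up copper in the rumen, and iron from water or soil adds to the problem. A pasture copper to molybdenum ratio below about 2:1 is suspicious. You'd need more copper or a better water source.
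- The supplier's rate may only provide maintenance. Calculate milligrams per head per day from the drums used, and compare that plus grass intake with a requirement of about 10 mg/kg dietary dry matter. Add any extra copper separately, since raising the whole product also raises selenium.

The quickest test is to measure copper and selenium in the drum, at the doser outlet and in undisturbed water from the furthest trough. A falling copper to selenium ratio shows where copper is being lost, and copper-rich sediment supports that. Filter a portion before acid preservation, because acid redissolves precipitated copper. If the ratio matches the label throughout, test the water for sulphate and iron, and the grass for copper, molybdenum, sulphur and iron.

If stores need raising, I'd give a subgroup copper oxide wire boluses at the label dose and rebiopsy the same animals in eight to twelve weeks. With strong antagonism, ask your vet about injectable copper, which bypasses the rumen.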